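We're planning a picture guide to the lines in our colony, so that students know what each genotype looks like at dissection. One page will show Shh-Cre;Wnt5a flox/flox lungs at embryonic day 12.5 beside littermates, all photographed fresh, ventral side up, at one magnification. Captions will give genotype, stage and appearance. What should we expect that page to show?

Fixation can distort branch angles, but you are photographing fresh tissue.

Your cross resembles cases where a tool misses some cells and a negative result gets overinterpreted. In cortical tracing, early-born neurons that miss the tracer can be assigned to the wrong class. Likewise, Shh-Cre probably spares some Wnt5a-producing cells, which would explain why the later Sox9-Cre can reveal defects that it doesn't. That matters to anyone claiming that the epithelium can do without the gene.

You are asking only what this genotype looks like. Any undeleted cells are part of the very animals your students will dissect, so they cannot make the picture misleading for that purpose.

Expect branching that looks much like the littermates'. Results from other labs are mixed, so let your own photographs confirm it. Go ahead as planned and, if they agree, use the caption "No branching defect visible in Shh-Cre;Wnt5a flox/flox lungs at day 12.5."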